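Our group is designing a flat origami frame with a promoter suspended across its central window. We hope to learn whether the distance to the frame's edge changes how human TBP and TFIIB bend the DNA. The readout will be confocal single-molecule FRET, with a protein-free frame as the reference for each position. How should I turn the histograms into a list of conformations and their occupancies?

First make the same labelled promoter without the frame, and measure it with and without TBP and TFIIB. On origami force clamps, these proteins give extra density at efficiencies near 0.4–0.5 with ATTO 532 and ATTO 647N, while free duplexes with protein do not. Your references would miss such a signal because it needs protein too. Your frame may or may not share this behaviour, so use the duplex comparison as your starting test.

Next, match the frame's unbent and bent peaks to those of the duplex. Any additional middle population depends on the construct, which is not enough to call it either a conformation or an artefact.

Fit it initially with a free Gaussian, using normalised histograms with distinct outer peaks and differing bent fractions. Pay particular attention to promoter position, since fixing an area that changes with distance could create a false trend. If it changes, report it as a variable, unassigned population. If it stays within replicate error, fix its area as a nuisance term and list occupancies for the two outer states.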